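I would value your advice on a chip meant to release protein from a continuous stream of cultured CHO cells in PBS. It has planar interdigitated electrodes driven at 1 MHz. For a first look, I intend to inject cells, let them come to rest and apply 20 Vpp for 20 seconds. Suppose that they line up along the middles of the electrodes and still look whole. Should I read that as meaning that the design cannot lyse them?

No, that would only show that resting cells survive that setting. Red blood cells in saline can settle on electrode centres and stay whole in a chip that lyses them under flow. The evidence is sparse even for red cells, so treat it as a possibility for CHO cells. Your voltage might also simply be too low.

Compare 20 seconds at rest with 20 seconds at your intended flow, using fresh cells and the same voltage and starting temperature. For the flowing run, first confirm that intact cells exit unpowered. Then film both ends with the power on, looking for whole cells entering but none leaving, and check that they return after switch-off. Monitor outlet temperature and keep it low enough for your protein. Measure released protein and count effluent cells, including a power-off flush, since cells may merely be trapped.

If only the flowing cells lyse, drop the resting test. If neither sample lyses, try slower flow or more voltage, cooling between runs. Map voltage against speed, expecting faster flow to need more, and judge the design from that.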